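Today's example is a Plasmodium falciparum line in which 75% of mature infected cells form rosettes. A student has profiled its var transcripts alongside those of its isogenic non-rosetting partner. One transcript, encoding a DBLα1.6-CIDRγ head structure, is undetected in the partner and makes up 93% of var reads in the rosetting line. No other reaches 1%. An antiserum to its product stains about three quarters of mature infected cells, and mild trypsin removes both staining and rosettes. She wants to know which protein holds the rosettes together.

She should pursue that one variant and confirm its function. Let us see why that is safe here.

Trouble arises when two or more var transcripts are abundant and enriched after selection. If a cell displays two PfEMP1 variants, selecting for the adhesin brings the other along. That passenger can be unique to the rosetting line and stain nearly every cell, while the true adhesin gets dismissed because the non-rosetting line transcribes a little of it. Evidence for such co-display comes from very few cultured lines, but with several abundant candidates you would test them all in parallel.

Now look at her numbers. One transcript accounts for 93% of reads, and everything else is below 1%. There is no abundant rival. This is ordinary single-variant expression, and the head structure is of a kind that favors rosetting.

First, she makes the variant's NTS-DBLα, the usual erythrocyte-binding region. She makes the adjacent CIDR separately as a binding comparator and second immunogen.

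Second, she incubates uninfected erythrocytes with each protein, starting at 100 µg/ml for an hour on ice, and measures binding by flow cytometry. Known rosetting and non-rosetting NTS-DBLα proteins serve as controls.

Third, she raises IgG against her NTS-DBLα and tests rosette disruption at 0.1–100 µg/ml for an hour at 37°C, alongside IgG against an irrelevant variant.

Fourth, she stains both lines with her antibodies, expecting the signal to follow the rosetting phenotype.

When staining, binding and disruption agree, she can name the adhesin. If the protein does not bind, she checks its folding and then tries other domains. If it binds but the IgG fails to disrupt, she keeps the candidate, since antibodies against a true binding domain occasionally fail to block. Nothing in her profile calls for constructs from the trace transcripts.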